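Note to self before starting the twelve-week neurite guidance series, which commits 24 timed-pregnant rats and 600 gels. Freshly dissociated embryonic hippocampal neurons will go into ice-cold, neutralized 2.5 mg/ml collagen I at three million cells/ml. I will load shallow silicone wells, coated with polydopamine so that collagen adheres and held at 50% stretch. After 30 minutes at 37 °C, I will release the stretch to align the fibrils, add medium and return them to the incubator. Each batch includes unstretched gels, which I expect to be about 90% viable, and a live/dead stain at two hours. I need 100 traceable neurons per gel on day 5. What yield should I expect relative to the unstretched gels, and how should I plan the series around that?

It's tempting to expect the same yield in both, since the cells and collagen are identical. That assumes release moves the fibrils without hurting the neurons among them, and the 90% expectation says nothing about that.

So what does a cell experience? Going from 1.5 times resting length back to rest shortens the well by a third. After 30 minutes at 37 °C, the collagen should have set around the cells, and polydopamine stops it slipping. Fibrils will buckle, rotate and crowd against the cell bodies, very quickly if the silicone springs back. From general knowledge, rapid strains of that size are in the range used to injure neurons deliberately.

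Could they escape? They're still round, with no axons to tear, and a soft, watery gel may deform around them. That's a fair argument, but the pores are generally smaller than a cell body, and these membranes have only just been through dissociation. I think substantial injury is more likely than none. Cold collagen and neutralization are shared with the controls, so they wouldn't explain a difference.

Would losses matter? We have 3,000 cells per microlitre, so even poor survival could leave 100 alive. But they must be traceable among the debris, and injured survivors could grow differently in ways we'd mistake for guidance. The two-hour stain would catch ruptured cells while missing those that reseal and die over the following days.

My working expectation is half the unstretched yield or less, with near-total loss a real risk. I'm moderately confident of the direction, and the size is a guess. Seeding more cells would leave the injury in place.

Let's hold the animal order and run one litter first, comparing unstretched gels, the planned release, and a slow release a few minutes into gelation, while the collagen can still flow around cells. We'll follow them to day 5 and commit the 600 gels only to a condition that gives aligned fibrils, 100 traceable neurons and survival close to the controls.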